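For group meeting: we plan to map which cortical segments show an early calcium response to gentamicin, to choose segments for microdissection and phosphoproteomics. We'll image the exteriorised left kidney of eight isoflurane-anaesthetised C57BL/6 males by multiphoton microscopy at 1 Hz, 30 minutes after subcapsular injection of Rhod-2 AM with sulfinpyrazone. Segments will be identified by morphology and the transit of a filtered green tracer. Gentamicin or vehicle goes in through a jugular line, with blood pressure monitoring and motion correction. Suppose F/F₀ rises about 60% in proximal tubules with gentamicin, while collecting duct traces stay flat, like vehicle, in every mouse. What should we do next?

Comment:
The tempting move is to dissect proximal tubules as the responders and use collecting ducts as the unresponsive comparison, so we should ask how well each half is supported. A proximal response makes sense, since filtered gentamicin reaches that brush border first and binds there. Gradual dye accumulation or movement could raise fluorescence, but those should also appear with vehicle, and we have motion correction and a pressure trace to catch drug-related disturbances. Rhod-2 partly enters mitochondria, so we cannot name the responding compartment, but that hardly affects which segment we collect.

Could the drug simply have failed to reach the collecting ducts? Filtrate gets there within minutes, most gentamicin escapes proximal uptake, and water removal concentrates it along the way. Our green tracer also shows whether those tubules have flow, so lack of exposure seems unlikely.

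We are less comfortable assuming that the ducts contain working indicator when the drug arrives. Subcapsular dye has to reach each cell, be cleaved and stay there for more than half an hour, and segments differ in all three respects. Sulfinpyrazone slows export through anion transporters, but it cannot guarantee loading or prevent every route of loss and sequestration. Because we identify segments by shape and tracer transit, we could confidently outline a duct whose red signal is mostly background. Dividing by F₀ would then conceal the dimness and give a tidy flat line. Matching vehicle would be expected, and eight mice would merely reproduce the same blind spot.

Our next step is therefore one positive control in a couple of mice, with identical loading and timing. At the point when gentamicin would be acting, we will apply ionomycin locally and look for a clear rise above background in identified collecting ducts. If they brighten, we can dissect them as the comparison segment; if they do not, their response remains unmeasured. We are reasonably sure proximal tubules belong in the phosphoproteomics, but we will wait for that check before calling collecting ducts unresponsive.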